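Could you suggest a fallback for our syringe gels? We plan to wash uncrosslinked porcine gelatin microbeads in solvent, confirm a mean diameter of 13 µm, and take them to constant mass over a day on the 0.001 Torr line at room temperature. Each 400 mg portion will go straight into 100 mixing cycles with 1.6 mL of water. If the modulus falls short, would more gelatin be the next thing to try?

Most people would wonder about incomplete drying, but constant mass at that pressure makes a solvent-damp powder unlikely. I would look at how little time you allow between dry storage and use. A balance tells you that liquid has stopped leaving a material, and says nothing about how readily liquid will go back in. Two equally stable powders can therefore behave differently in a hurried step.

Your beads take up water more slowly after high vacuum than after air drying, although the molecular reason is unknown. They must hydrate to stick together, so your early strokes would probably achieve little. Adding gelatin would change your formulation to compensate for a delay.

Put 20 µL of water on the powder first. Air-dried beads absorb it in about a second, while you should expect several seconds for yours. Then mix three portions at once and three after an hour in water, matching cycle count, bead size and trapped air. Recovery after soaking would identify hydration as the limit. Make that hour your default after vacuum drying. If you need to mix without waiting, dry the beads for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity instead.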